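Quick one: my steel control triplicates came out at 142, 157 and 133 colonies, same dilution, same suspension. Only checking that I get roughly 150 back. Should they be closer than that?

No, those are as close as you can expect. They average 144 with a standard deviation of about 12, and random sampling alone gives a standard deviation equal to the square root of the count, which is also 12. Even with perfect pipetting, about 95% of plates would fall between 120 and 168.

A mean of 144 is entirely consistent with the 150 you were looking for, so keep all three counts and carry on.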